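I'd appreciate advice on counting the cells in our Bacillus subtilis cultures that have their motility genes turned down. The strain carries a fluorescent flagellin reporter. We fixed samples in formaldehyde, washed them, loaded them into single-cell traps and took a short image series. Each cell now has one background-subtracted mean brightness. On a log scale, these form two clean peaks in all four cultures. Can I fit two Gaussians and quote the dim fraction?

Yes, that fit suits your experiment. Two peaks from trapped bacteria become misleading when the score measures the motion of living cells. A confined swimmer can pass in and out of long slow spells, so one score per movie can mistake a temporary state for a type of cell. That calls for following each cell through short time windows.

Your samples were fixed before loading. Their reporter content was set in the culture, and they cannot switch states in the traps.

Fit two Gaussians to log brightness for each culture, using one value per cell, and check the curves against the histogram. The weight of the lower component is your dim fraction. Image a reporter-free strain prepared the same way to see where autofluorescence lies, and confirm occupancy in transmitted light so that empty traps are not counted as dim cells. For an interval, resample cultures and then cells within them.

Describe the result as the fraction with low flagellin reporter signal at the moment of fixation.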